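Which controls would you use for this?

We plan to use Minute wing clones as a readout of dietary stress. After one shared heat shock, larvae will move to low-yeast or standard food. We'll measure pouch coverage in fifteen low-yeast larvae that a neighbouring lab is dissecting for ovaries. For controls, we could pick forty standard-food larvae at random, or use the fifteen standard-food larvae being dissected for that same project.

The obvious fear is that diet will alter clone induction, but your diets begin only after the heat shock.

What matters is that your treated animals pass through a filter which only one set of controls shares. When a source is uneven, taking different portions of it creates a difference that extra replicates merely make more convincing. On blood-separation strips, plasma beside the red cells yields more protein than plasma farther out, for unknown reasons, so inconsistent cutting makes identical samples disagree.

Your filter admits only females, while about half of the random forty would be male. Minute cells cover substantially less of the pouch in males. Those controls would therefore read low, making the poor diet seem to protect losers, or concealing harm. The gap is unexplained, but it persists with autosomal FLP and doesn't appear in neutral clones.

Take the fifteen from the ovary project. If you need more, sex additional larvae from the same heat shock and add only females, at a matched stage. Then measure death in its own right, as the fraction of apoptotic losers within two cell diameters of winners, through the disc's full depth. That measure shows no detectable sex difference. If diet changes female coverage but leaves border death alone, report a probable effect on growth.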